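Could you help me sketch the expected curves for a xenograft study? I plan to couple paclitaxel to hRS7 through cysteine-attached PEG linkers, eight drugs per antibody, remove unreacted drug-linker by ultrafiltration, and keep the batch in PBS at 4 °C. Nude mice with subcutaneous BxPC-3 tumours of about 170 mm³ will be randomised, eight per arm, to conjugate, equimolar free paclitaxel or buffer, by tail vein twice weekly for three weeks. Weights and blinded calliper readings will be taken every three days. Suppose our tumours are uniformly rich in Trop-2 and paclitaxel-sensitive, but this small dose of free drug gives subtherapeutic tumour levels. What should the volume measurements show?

The difference between the arms will come from delivery. Free paclitaxel leaves the blood within hours and, at your dose, never reaches a useful tumour concentration. The conjugate should circulate much longer, bind Trop-2 and release drug within the tumour, with twice-weekly injections sustaining exposure.

One batch has to last the whole course, so it is reasonable to ask whether it will aggregate or fragment in PBS. To change the outcome, a large share would have to become inactive within about three weeks. IgG fragmentation is very slow at 4 °C and neutral pH, and the PEG helps offset the hydrophobicity of paclitaxel. A few percent of aggregate or lost drug would slightly weaken the last doses without changing the order of the curves.

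Start all three lines at about 170 mm³. Draw the buffer line rising steadily, to very roughly two to four times that volume by day 21. Draw free paclitaxel on or just below it, with overlapping error bars. Let the conjugate line separate over the first one to two weeks and then rise slowly, flatten or decline, depending on the absolute dose. Body weights should stay broadly similar across the arms.

By the end of dosing, the conjugate-treated tumours should be clearly smaller than those in both other groups, with little or no difference between free paclitaxel and buffer.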